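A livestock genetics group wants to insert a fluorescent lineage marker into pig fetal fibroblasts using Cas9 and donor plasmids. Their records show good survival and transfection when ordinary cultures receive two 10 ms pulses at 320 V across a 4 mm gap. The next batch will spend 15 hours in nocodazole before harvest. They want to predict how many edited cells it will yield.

The 320 V setting was calibrated on cells that were never arrested. Edited yield equals input × survival × transfected fraction × knock-in fraction. Overnight nocodazole barely raises the last factor but can collapse survival at the usual voltage, so yield falls. Restore survival by cutting voltage about a sixth: 320 × 250/300 ≈ 265 V. Alternatively, protect survival by skipping arrest and adding 70 µg/ml directly to the cuvette, potentially quadrupling apparent knock-in. These estimates come from one mouse reporter line, and results vary between labs, so compare voltages and include a DMSO control in pig cells.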